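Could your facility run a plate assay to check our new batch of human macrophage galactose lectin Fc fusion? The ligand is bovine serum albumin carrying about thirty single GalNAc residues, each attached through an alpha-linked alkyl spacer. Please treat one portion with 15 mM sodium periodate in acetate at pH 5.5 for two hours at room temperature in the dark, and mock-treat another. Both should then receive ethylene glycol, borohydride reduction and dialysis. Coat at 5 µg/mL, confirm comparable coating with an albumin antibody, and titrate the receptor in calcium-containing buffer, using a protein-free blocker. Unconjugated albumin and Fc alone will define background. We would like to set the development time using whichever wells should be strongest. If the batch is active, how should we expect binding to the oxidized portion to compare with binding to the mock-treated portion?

Macrophage galactose lectin recognizes GalNAc chiefly through the hydroxyls on carbons 3 and 4, which coordinate a bound calcium ion while the sugar ring holds them in position. Periodate cleaves between neighboring carbons that both carry free hydroxyls. In this conjugate, carbon 1 is in a glycosidic linkage and carbon 2 carries the acetamido group, leaving the bond between carbons 3 and 4 as the susceptible site. The treatment therefore cuts precisely the feature that the receptor needs.

Could enough sugar escape to preserve binding? Brief, cold treatment with about 1 mM periodate is largely selective for sialic acid, but 15 mM for two hours at room temperature is much stronger, and these exposed cis diols should react readily. Each residue is a single sugar, so no underlying ligand can be uncovered. A few survivors might support some binding by a multivalent receptor at the top of the titration, but much less than thirty intact residues per albumin would.

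Borohydride converts the resulting aldehydes to alcohols without rejoining the ring. The product retains its acetamido group and has hydroxyls, but they lie on flexible arms and should bind poorly. Reduction also removes aldehydes that could otherwise capture the receptor covalently and create false signal. Quenching and dialysis keep residual oxidant away from the lectin.

Oxidation may alter albumin itself, but the antibody check addresses any large loss of coating. The protein-free blocker avoids introducing competing glycoproteins, and unconjugated albumin and Fc alone account for binding through the carrier or tag. The mock-treated ligand should remain intact, since borohydride does not open glycosides. None of these points calls for changing the design.

An active batch should give strong, concentration-dependent binding to the mock-treated portion and greatly reduced binding, probably near background, to the oxidized portion. The direction is highly likely, although the residual signal at high receptor concentrations is less predictable. The assay can proceed as submitted, with development timed on the mock-treated wells receiving the most receptor.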